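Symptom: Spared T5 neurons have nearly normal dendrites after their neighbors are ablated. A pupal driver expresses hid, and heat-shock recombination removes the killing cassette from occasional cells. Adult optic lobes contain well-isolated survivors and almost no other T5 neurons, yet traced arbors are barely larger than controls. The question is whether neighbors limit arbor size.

Likely cause: The neighbors may have lingered while the dendrites grew. Hid accumulation, death and clearance can leave roughly half the membrane signal two days after driver onset. This figure is provisional, so check your line.

Remedy: Add a driver starting at least 36 hours before growth. Coexpress membrane GFP and image at the start, middle and end of growth. Divide mean GFP by mean neuropil counterstain in matching regions. Loss is one minus the ablated group's average ratio divided by that of age-matched controls. Choose the greatest loss during growth that preserves the tissue, even if adult losses match, and retrace survivors.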